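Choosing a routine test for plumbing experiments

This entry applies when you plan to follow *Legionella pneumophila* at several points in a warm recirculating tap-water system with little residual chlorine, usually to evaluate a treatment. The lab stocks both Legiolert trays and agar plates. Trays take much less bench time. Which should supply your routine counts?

Decide separately for each point. False positives can repeatedly saturate trays at one while another reads truly. This pattern is known from a single port on a copper-silver-treated PVC loop, and its frequency is unknown.

1. Start with trays everywhere and keep them after reading, because color cannot identify what grew.
2. Test five to ten random positive wells per tray by *L. pneumophila* qPCR. Include every point initially, because confirmation does not transfer between locations. Repeat for saturated, surprising or decisive trays.
3. Spike an aliquot with *L. pneumophila* to reveal inhibition. If it fails to amplify, dilute or purify the well contents and retest.
4. Do not adjust counts or declare absence from these results, since they only expose false positives. Never hold up urgent protection of vulnerable people for them.
5. Where wells consistently confirm, use tray counts with spot checks, and recheck when conditions change. Where wells fail despite an amplifying spike, tray counts are unreliable, so keep confirming and judge treatment from plates and confirmed results.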